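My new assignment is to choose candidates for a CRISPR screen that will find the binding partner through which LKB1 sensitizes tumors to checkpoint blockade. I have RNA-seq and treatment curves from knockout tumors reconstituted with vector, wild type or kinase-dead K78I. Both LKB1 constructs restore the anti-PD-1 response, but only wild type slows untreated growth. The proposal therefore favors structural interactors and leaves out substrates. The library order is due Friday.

Leaving out substrates makes sense only if K78I cannot phosphorylate them. It reportedly has about 10% of normal activity, which can be enough for a nearly wild-type transcriptome and drug response while falling short for growth control. I could be ordering a library that omits the very pathway responsible. The premise needs testing first.

First, I will add D194A, an inactive allele, and match its protein level to those of wild type and K78I. This is the control that decides the library.

Second, I will compare phospho-SIK and phospho-AMPK with vector in every line. A series of wild-type lysate diluted into knockout lysate must show detection below 10%, or a blank lane will tell me little.

Third, I will calculate (mutant − vector)/(wild type − vector) separately for growth, treatment benefit and transcription, using log expression of clearly LKB1-responsive genes. A value near one can reflect a saturated response, so I will not read it as full enzyme activity.

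Fourth, I will interpret the pair. If only K78I rescues, a low catalytic requirement is likely and substrates should lead the list. If neither does, that phenotype probably needs more activity. If both do, a scaffold screen is justified.

Fifth, wherever D194A fails, I will check its localization and binding to STRAD and MO25, since a damaged protein could also lose scaffolding. Rescue of the knockout with constitutively active SIK would strengthen the catalytic explanation.

I expect D194A to resemble vector transcriptionally. The case for immunotherapy response is less direct, and the thresholds are inferred, so D194A needs its own treatment arm.

If Friday cannot move, I will include the AMPK-family substrates alongside the interactors. The proposal will describe K78I as hypomorphic and leave the mechanism open.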